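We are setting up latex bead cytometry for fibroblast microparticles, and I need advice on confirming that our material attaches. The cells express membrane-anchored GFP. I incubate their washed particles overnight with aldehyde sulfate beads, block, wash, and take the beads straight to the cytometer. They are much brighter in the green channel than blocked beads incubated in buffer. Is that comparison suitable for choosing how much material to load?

Keep the blocked, empty beads as your baseline and go on to a loading series. That baseline falls short when an antibody supplies the signal, since antibodies can adhere to particles that lack their antigen, and you then need particles from antigen-negative cells. Your fluorescence comes from GFP made by the fibroblasts, with no antibody added, so that source of error is absent.

Prepare twofold dilutions of the particles, holding bead number, volume and incubation time constant. Block and wash every tube alike, including the buffer sample. Gate on single beads by scatter and acquire with unchanged detector settings.

For each input, subtract the median green fluorescence of the empty beads from that of the loaded beads. Plot the difference against particle protein, and repeat with an independent harvest. Choose the lowest input near the plateau if you want fully loaded beads, or one on the rising part if you want to compare amounts. You can read your present shift as attachment of GFP-containing material.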